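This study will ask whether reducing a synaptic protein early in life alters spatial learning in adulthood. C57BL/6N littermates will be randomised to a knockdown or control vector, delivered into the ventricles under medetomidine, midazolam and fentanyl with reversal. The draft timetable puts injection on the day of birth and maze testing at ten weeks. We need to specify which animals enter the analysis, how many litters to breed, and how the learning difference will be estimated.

**Injection age.** The timetable will be amended to 48-72 hours after birth, with a target of about 60-72 hours, where early survival is best documented for this strain. The draft would yield no maze data. At standard doses this anaesthetic regimen kills every pup treated before 48 hours, so neither extra litters nor a one-day postponement could supply a cohort. First-day scheduling derives from hypothermia protocols.

**Eligibility.** Only healthy litters will be enrolled. Cage-check times will be logged, and uncertain ages will be calculated from the latest possible birth. Both arms will be treated in the same session.

**Procedure.** Pups will be given a subcutaneous mixture of medetomidine (0.5 mg/kg), midazolam (5 mg/kg) and fentanyl (0.05 mg/kg) at 2.5 µL/g. Vector will be injected after deep anaesthesia develops, in 5-10 minutes. Atipamezole (2.5 mg/kg), flumazenil (0.5 mg/kg) and naloxone (1.2 mg/kg) will follow subcutaneously at 8.5 µL/g, within 30 minutes of induction. Pups will go back to the dam and be observed two or three times daily, continuing after the first 24 hours.

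**Survival accounting.** Waking will not be scored as survival, because pups dosed at birth also wake, only to die 12-24 hours later. We will report the numbers alive at two days, weaning and testing in each arm. Sporadic deaths before adulthood still occur after correctly timed treatment. Their connection with it is unresolved, so they will be reported without an assigned cause.

**Cohort size and estimate.** Breeding will cover the number required by the power calculation, plus a small reserve for those losses. All animals completing testing will be analysed as randomised. Maze performance will be compared in a mixed model with vector and sex as fixed effects and litter as a random effect.

**Scope.** Any later study of knockdown beginning before 48 hours will use another approved anaesthetic. This study will estimate the effect of vector delivery on the third day of life.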